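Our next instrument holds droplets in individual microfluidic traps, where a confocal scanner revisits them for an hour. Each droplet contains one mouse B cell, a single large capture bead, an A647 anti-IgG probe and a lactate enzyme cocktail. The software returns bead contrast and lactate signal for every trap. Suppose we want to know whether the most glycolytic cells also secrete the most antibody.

First, run your live cells with and without the cocktail, recording A647 across the whole droplet. Cells and cocktail together can destroy that fluorescence, whichever microscope you use. Cell-free standards miss this, and bead contrast can conceal it.

Before computing secretion, subtract the dimmest later reading from the first and divide by the first. Above the median plus three standard deviations of occupied, cocktail-free traps, call IgG unmeasurable and report how often that happens. Quietly discarding those traps preferentially removes the glycolytic cells you came to study. If many fade, obtain population IgG without the cocktail.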